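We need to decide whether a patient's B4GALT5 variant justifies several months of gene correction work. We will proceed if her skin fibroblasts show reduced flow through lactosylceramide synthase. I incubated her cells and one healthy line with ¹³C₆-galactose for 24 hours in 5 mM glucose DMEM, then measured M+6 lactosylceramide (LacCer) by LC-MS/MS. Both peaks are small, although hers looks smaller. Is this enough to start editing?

The detail that stands out is the 5 mM glucose, especially with a weak signal in your healthy line. Less glucose ought to mean less tracer dilution, yet fibroblasts reportedly label far worse in low-glucose or glucose-free DMEM than at 25 mM. They burn galactose poorly, so your medium may have limited synthesis in both lines.

Your readout also captures only a minor product. Epimerization carries label into UDP-glucose, and you should expect upwards of 70% of labeled LacCer and GM3 at M+12, even in high glucose. Postpone the editing decision until you have repeated the assay as follows.

1. Plate the patient line and several healthy lines in 12-well plates at about 100,000 cells per well. One control cannot represent normal variation.
2. On the following day, go directly into fresh growth medium with 25 mM glucose plus 2.5 mM tracer, with no starvation period.
3. Sample every line at 7, 24 and 38 hours, and extract aliquots containing 30–50 µg of protein with internal standards.
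4. Set singly charged precursors to unlabeled m/z + 6.02 × the number of labeled hexoses. Acquire hexosylceramide at M+6, LacCer and GM3 at M+6 and M+12, and Gb3 at M+6, M+12 and M+18.
5. Total the labeled LacCer, GM3 and Gb3 per milligram of protein, because new LacCer is consumed to form the other two.
6. Check that controls gain label over time and show mostly M+12 in labeled LacCer and GM3.
7. If her total stays below the control range, seek independent confirmation with a one- to two-hour ³H-sphingosine pulse.

A confirmed deficit in relative incorporation would support correcting the variant to test causation. The glucose effect is thinly documented, so if you need 5 mM, first compare 0, 5 and 25 mM for 24 hours at fixed tracer, assessing both labeled amount and labeled fraction.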